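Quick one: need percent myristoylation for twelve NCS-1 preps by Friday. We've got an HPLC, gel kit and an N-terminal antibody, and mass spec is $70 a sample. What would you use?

I would use reversed-phase HPLC. Myristoylated NCS-1 elutes later than the unmodified protein, and the two absorb essentially equally, so peak areas give you the percentage directly.

Use a 300 angstrom C4 or C18 column with water and acetonitrile, both containing 0.1% TFA. Inject about 20 micrograms and scout 30 to 70% acetonitrile over 40 minutes, at 1 mL/min for a 4.6 mm column. Flatten to 0.5% per minute around the peaks if needed. Divide the myristoylated area at 280 nm by the sum of both. Twelve preps should fit into an overnight run.

Run protein made without NMT as a reference if you have it, and include a blank to check carryover, since the acylated form is stickier. I would also spend $140 confirming the two collected peaks by intact mass, looking for a 210 Da difference. Book that now.

If the peaks won't separate after a day, send all twelve for intact mass at $840, treating the ratios as approximate because ionization can differ. Gel shifts are too small for dependable percentages. An antibody against an unmodified N-terminal peptide may barely detect the myristoylated form, so yours would need calibrating with known mixtures. I would skip both.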